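Does identical handling make a comparison fair? In sequencing, lightly trimmed RNA reads suit the assembly program Trinity, but SOAPdenovo-Trans reconstructs far fewer genes from them than it does after stricter cleaning. Leftover errors or adapters probably trouble it more.

In cell culture, primary lung alveolar cells rely on supporting fibroblasts. Give those same helpers to alveolar cells made from stem cells, and they lose identity markers, appearing a poorer imitation than they are. Each time, one candidate is marked down for working under another's preferred conditions.

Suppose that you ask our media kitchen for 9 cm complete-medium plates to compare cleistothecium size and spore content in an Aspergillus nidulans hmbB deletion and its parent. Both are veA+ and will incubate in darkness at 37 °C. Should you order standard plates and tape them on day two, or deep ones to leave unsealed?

Taping is your inherited setting, like the trimming rule or the fibroblasts, and the mutant pays for it. Its cleistothecia stay tiny and almost barren, while the healthy parent gives no warning. Standard unsealed plates fail too, so it apparently needs intermediate oxygen restriction.

Order 40–45 mL plates and leave them unsealed. Unlike the lung cells, both strains can share the new conditions. Give colonies free edges, and score the few full-sized bodies at the perimeter separately. Reserve four weeks of incubator space, since spores keep accumulating until six, but by then essentially none are viable.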